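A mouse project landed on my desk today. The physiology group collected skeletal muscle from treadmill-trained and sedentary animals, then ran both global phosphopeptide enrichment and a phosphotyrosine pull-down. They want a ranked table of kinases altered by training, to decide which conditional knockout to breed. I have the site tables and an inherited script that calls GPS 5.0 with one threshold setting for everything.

Breeding a knockout is a long commitment, so my table has to distinguish each candidate from its rivals. My instinct is to set everything to high. But in human predictions, tightening GPS 5.0 separates serine/threonine kinases while making tyrosine kinases more alike, including distant relatives. If several models favour the same sites, those are what a strict threshold leaves. I cannot assume that mouse behaves identically, so the main job is measuring overlap for each class.

First, I will get unfiltered scores on a single mouse reference proteome, retain known phosphosites, and split the two classes.

Second, I will build tyrosine sets at false-positive rates of 15%, 9% and 4%, and serine/threonine sets at 10%, 6% and 2%.

Third, I will calculate J, intersection over union, for all pairs, and tally kinases with at least one partner near 0.5 or above. Large sets overlap by chance, so I will compare against pq/(p + q − pq), where p and q are the fractions of sites covered.

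Fourth, I will plot those pairs as a network coloured by family. Linked paralogs would be unsurprising, whereas links across families would make me suspect a shared core. If overlap grows with stringency, I will drop the most connected sites and see whether it subsides.

Fifth, I will count kinases per site at the strictest setting, bin sites by how many databases list them, and compare neighbouring bins with Kolmogorov-Smirnov tests. Rising counts would suggest that familiar sites attract predictions, without proving that this causes the overlap.

Finally, I will take the cutoff with least overlap and workable coverage, provisionally 15% for tyrosine and 2% for serine/threonine. I will not demand agreement from a second predictor, since these tools agree poorly. Remaining clusters get one row each, and I will tell the physiologists that distinguishable predictions can still be wrong.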